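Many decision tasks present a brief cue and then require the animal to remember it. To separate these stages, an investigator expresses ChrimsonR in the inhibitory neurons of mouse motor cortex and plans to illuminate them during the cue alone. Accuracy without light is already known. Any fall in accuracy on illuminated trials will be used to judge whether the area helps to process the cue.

The customary 40 Hz train can leave inhibition after the light ends, making a memory deficit look like a cue deficit. Circuit suppression can far outlast channel and synaptic decay, so 10 Hz (2 ms, 2 mW) may be enough. Since support for this value is limited, record awake responses at 5, 10, 20 and 40 Hz. Adopt the lowest rate that nearly abolishes firing, provided recovery is brief compared with the memory period. Calibrate every region separately, as the superior colliculus may require 20 Hz.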